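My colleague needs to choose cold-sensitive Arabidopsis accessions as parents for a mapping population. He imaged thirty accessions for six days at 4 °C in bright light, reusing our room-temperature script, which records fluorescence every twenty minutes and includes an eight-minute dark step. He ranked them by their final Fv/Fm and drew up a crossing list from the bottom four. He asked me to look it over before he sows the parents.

I would repeat the screen before making crosses. In chilled, brightly lit Arabidopsis, saturating pulses applied more often than hourly can cause substantial inhibition, however small their photon contribution. Eight-minute dark breaks may add a second stress. His lowest accessions could therefore be those least tolerant of the script, and months of mapping might locate genes for that trait. Because every plant had the same schedule, the existing data cannot separate this from cold sensitivity.

The essential change is to measure once every 60 minutes. He should also cut the dark step to two minutes, or omit it if he needs no quenching components. He can then rank on predawn Fv/Fm = (Fm − Fo)/Fm.

The size of the effect is not established, so his list may yet hold. To find out, he should grow duplicates under identical cold and light, measured only before dawn apart from one final ΦPSII reading. If the hourly plants perform worse, the interval needs lengthening. The parents worth crossing are those that remain sensitive when left undisturbed.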